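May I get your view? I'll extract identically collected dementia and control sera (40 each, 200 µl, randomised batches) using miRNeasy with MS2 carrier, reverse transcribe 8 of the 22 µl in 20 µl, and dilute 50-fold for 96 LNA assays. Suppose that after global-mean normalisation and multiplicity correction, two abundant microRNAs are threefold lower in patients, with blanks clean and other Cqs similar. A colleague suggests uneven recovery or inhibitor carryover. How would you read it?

Let me think about what each would do to the numbers. If one extraction recovers half as much RNA, its microRNAs all come up about a cycle later. The global mean moves with them, so normalisation removes the shift. Recovery can be somewhat sequence dependent when RNA is scarce, but the MS2 carrier reduces that, and abundant targets are well clear of the erratic behaviour near the detection limit.

As for inhibitors, eluate makes up 40% of your reverse transcription, so residual phenol or guanidine could affect the odd sample. The 50-fold dilution protects the PCR, though it comes too late to help that earlier step. Still, substantial inhibition should delay many assays, and you have two moving by about 1.6 cycles while the other Cqs stay similar.

Could those two be unusually sensitive? Even then, poor recovery or carryover would have to fall mainly on the patients. With identical collection, equal volumes and randomised batches, I see no reason that it would. Across 40 samples per group, occasional poor extractions should land on both sides and widen the scatter, with very little chance of creating a selective threefold gap.

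So I would read this as a real difference between your groups. Those two microRNAs are present in the dementia sera at about one third of the control level, relative to the overall microRNA profile.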